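The assay I've been reading about is meant to detect compounds that make rat insulin-producing cells divide. Glucocorticoids work if started within three days, but can do nothing after about a week in serum-free culture. The cells are still alive, and nobody knows what has changed.

Another method delivers DNA from bacteria to diatoms. Adding a little rich broth to the plates on which the diatoms grow beforehand improves colony yield, even at matched cell numbers, perhaps by changing their physiology. So neither viability nor a head count shows that two batches are equivalent.

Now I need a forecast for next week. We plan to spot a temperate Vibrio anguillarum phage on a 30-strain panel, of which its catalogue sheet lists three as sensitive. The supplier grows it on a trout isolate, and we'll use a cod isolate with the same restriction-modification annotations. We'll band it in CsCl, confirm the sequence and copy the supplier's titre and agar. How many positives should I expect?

I'm borrowing a number from a batch raised differently, and copying the test won't undo that. The cod isolate is my counterpart to the days in culture or the diatoms' earlier diet. If I promise three, I could be far too low, and we might discard a sound stock as contaminated. My reading can't supply a direction or size, though.

What is known, from limited evidence, is that changing propagation host can take these phages from about 10% to 70% of a panel. Matching genomes, gradients and defence annotations don't justify a tight forecast. I'll allow anything from three or fewer to twenty-odd, narrowing that only if other phages have been grown on both isolates. Then I'll obtain the trout isolate, prepare a stock on each, and spot them together at equal titre in triplicate.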